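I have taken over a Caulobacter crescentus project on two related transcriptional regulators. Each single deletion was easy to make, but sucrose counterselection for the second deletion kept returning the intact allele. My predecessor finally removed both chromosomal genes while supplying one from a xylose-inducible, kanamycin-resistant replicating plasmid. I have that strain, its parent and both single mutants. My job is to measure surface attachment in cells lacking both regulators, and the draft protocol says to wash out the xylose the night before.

Do these cells actually need the plasmid? All I know is that it helped during construction. Biased recombination or a slight growth disadvantage could have hidden a viable mutant on the sucrose plates.

Washing out xylose could leave enough leaky expression to make attachment resemble that of a single mutant. Kanamycin and plasmid burden could move it in either direction. So I will first try to cure the strain.

1. I will freeze the plasmid-bearing strain for reference.
2. I will grow several independent cultures in PYE without kanamycin or xylose, diluting 1:1,000 daily, about ten generations, for several days. Wild type carrying the same plasmid will show how readily it is lost.
3. At every passage I will plate for single colonies, replica plate with and without kanamycin, and save the earliest sensitive clones.
4. I will confirm both deletions and plasmid loss by PCR, including primers inside the supplied gene.
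5. I will sequence the genomes of the parent, the plasmid-bearing intermediate and the cured clones. Agreement among clones is insufficient, since all would inherit a mutation acquired during construction.
6. If another gene is mutated, I will supply it intact to the cured strain, confirm expression and measure growth. Poorer growth would suggest suppression, while unchanged growth would argue against a loss-of-function suppressor. I will also disrupt that gene alone in the parent, check attachment, and report the full genotype.
7. I will measure attachment and growth beside plasmid-free wild type and both single mutants, with no kanamycin or xylose.

If my mutant keeps a plasmid that the control readily sheds, or cured clones are very sick or rely on suppressors, I will return to the washout, measure residual protein and call the cells depleted. Support for curing comes from just one gene pair, so these cultures will have to tell me whether it works for mine.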